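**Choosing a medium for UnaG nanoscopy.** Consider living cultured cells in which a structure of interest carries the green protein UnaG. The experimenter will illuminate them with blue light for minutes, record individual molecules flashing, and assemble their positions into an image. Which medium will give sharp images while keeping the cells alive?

Supplement glucose-containing medium with glucose oxidase, catalase and bilirubin. Aeration costs photons, whereas scavenging preserves blinking and keeps isolated UnaG bright about five times longer. Cos7 cells, otherwise immobilized by prolonged light at 300 W/cm², survive for hours after up to 15 minutes.

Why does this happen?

UnaG darkens mainly through photo-oxidation of bilirubin and recovers by binding more. The cells' protection is unexplained: the enzymes may reduce reactive oxygen species, or light-absorbing bilirubin may suffice alone.

Check your own cells' health, and use all three unless they tolerate them poorly or the process requires oxygen.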